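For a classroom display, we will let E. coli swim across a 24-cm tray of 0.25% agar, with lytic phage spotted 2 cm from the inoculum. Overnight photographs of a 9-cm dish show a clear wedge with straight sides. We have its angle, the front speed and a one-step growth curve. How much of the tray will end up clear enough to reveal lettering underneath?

Cleared area is A = ∫w(x)dx, where w is width at distance x. Extending the wedge assumes w keeps growing, so derive what controls it.

Cells consume attractant a and drift at χ∇ln[(1+a/a₋)/(1+a/a₊)], where a₋ and a₊ are sensing limits. Killing leaves attractant in the wedge, so drift gains an inward component. The flanks can therefore rejoin, making A a closed patch plus a thin infected trail.

To calculate w, combine this drift with diffusion, growth and infection. Track nutrient R separately, since merging it with attractant falsely straightens the boundaries. Divide infection into L ≈ 1/CV² stages, using the latent period's coefficient of variation, since one stage falsely sustains divergence. Infected cells swim and consume without dividing. With f = R/(R+K), where K is growth half-saturation, use lysis rate ηf and burst size 1+βf. Smoothly disable phage reactions below one virion per grid cell.

Fit χ and diffusion to front speed, check against your photographs, and integrate the simulated clearing. Before positioning the lettering, confirm with one oil-covered tray imaged for 48 hours.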